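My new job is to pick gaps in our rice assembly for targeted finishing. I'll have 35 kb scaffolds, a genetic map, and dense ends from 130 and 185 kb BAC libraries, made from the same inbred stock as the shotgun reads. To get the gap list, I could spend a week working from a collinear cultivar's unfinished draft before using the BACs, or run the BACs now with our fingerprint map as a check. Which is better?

Most people would ask whether the clones match the sequenced genotype, but everything comes from one inbred stock.

My concern is that I'd be inferring empty space from links four or five times longer than the pieces. Such links vault over whatever lies between their ends. The skipped pieces gather into other chains, so something can be reported missing from one chain while sitting intact in another.

With BACs alone, then, many of my largest gaps would really be occupied by scaffolds that we already have. I'd overestimate the missing DNA, and we would pay to sequence it twice. The density of ends won't rescue this, and fingerprints are too coarse to slot such small scaffolds into place.

The week is worth spending, because nearby scaffolds have to be connected before distant ones. The other draft needn't be finished, only broken in different places. I'll align the two, reduce the hits to unique anchors, and join our scaffolds wherever they run consecutively along one of theirs, with two pieces of support each. The genetic map will be my check on collinearity. I'll adopt order, orientation and provisional gap sizes, but fill nothing with their bases.

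Next come the 130 kb pairs, then the 185 kb pairs. I'll choose finishing targets once the total span is close to the expected genome size.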